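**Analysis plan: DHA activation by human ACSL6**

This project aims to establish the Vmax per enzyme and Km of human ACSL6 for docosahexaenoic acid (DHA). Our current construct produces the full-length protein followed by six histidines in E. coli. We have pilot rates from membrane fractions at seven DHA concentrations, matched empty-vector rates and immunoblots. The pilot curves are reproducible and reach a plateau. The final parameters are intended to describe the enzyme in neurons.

**Constructs.** Final estimates will come from enzyme with a native C-terminus. Even a short tag there can depress ACSL6 activity by about an order of magnitude relative to an N-terminal tag, without spoiling the saturation curve. We will therefore move the histidines and a short linker to the N-terminus of the full-length protein and end translation at its last natural residue. This version, the pilot version and untagged ACSL6 will be expressed separately.

**Estimation.** One anti-ACSL6 antibody will quantify monomer plus dimer throughout. Assays will use 0.1 mM Triton X-100, ATP optimized within 1–20 mM and conversion under 20%. We will subtract empty-vector rates, divide by enzyme amount and fit each construct independently.

**Verification.** Support for the penalty is thin and varies by laboratory, so it may not extend to this tag or DHA. The analyst must check by comparing all three fits.

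**Reporting.** N-terminally tagged parameters will be accepted only if they agree with untagged parameters, which otherwise take precedence. Pilot values will be neither rescaled nor validated against published C-terminal fusions.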